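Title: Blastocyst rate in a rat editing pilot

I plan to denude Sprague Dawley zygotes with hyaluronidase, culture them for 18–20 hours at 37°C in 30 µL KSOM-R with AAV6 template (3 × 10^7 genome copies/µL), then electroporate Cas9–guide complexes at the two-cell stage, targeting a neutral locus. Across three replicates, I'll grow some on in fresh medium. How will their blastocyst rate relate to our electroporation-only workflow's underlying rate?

The main difference from your usual workflow is the overnight vector exposure. Your drop contains 9 × 10^8 genome copies, which is a large number per embryo, and AAV6 does cross the zona. However, it does not replicate, only a small fraction enters the cells, and 3 × 10^7 copies/µL is a moderate dose for embryo editing. Lowering the blastocyst rate appreciably would take substantial vector toxicity or a contaminated or poorly diluted stock. Neither is likely with a purified preparation making up little of the drop, and integration at a neutral locus should add little burden.

Culture and electroporation losses cancel only if the comparison workflow has the same timing and denominator. Counting from selected two-cell embryos would hide any failure of first cleavage, so record that separately and count both workflows from the same stage. Two-cell blastomere fusion is a cost of the pulse and should be shared when settings and stage match.

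I would expect your blastocyst rate to be about the same as the underlying electroporation-only rate, with no appreciable AAV penalty. The three replicates will scatter around it, by roughly ten percentage points if each contains 25 embryos, so a modest difference either way would be unremarkable.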